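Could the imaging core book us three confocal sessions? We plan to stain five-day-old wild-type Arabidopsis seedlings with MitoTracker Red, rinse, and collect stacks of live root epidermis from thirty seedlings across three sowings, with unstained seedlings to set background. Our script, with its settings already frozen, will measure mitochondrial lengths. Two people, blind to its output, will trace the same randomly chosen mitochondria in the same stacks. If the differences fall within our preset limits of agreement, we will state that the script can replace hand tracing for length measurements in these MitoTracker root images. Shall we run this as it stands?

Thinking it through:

The claim is that a script and human tracers obtain similar lengths from the same images, so the relevant errors are those that could separate the methods or make their agreement misleading.

Root mitochondria are typically around a micrometre or two long, and confocal lateral resolution is roughly a quarter of a micrometre. Blur is therefore an appreciable share of the shortest lengths, but any resulting disagreement over where an object ends is exactly what the comparison measures. Movement could be a larger effect, since streaming at a micrometre or more per second can shift a mitochondrion by its own length between slices. That would matter for a claim about true dimensions. Here both methods receive the same recorded pixels, and if the script handles smeared objects differently from a person, the differences will show it.

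The same reasoning covers dye effects and laser stress, which might change mitochondrial shape but would do so before either measurement is made. Roots lack the strong chlorophyll fluorescence of leaves, and the unstained seedlings account for the remaining background.

Sampling comes next. Mitochondria within one seedling are not fully independent, but thirty seedlings across three sowings provide reasonable replication, and even ten objects per seedling would yield three hundred paired comparisons. Ten seedlings per session is also a plausible workload. Frozen settings prevent tuning to the test images, random selection guards against choosing easy objects, and two blinded tracers reveal how much people disagree with each other. Preset limits test actual agreement, which correlation alone would not.

None of these concerns is likely to undermine a conclusion restricted to length measurements in these MitoTracker root images. The design can be run as it stands with good confidence, and the three sessions can be requested from the core.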